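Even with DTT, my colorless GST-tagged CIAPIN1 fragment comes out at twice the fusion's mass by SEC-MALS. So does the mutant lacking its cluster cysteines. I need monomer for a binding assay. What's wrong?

It's almost certainly the GST, which forms a stable noncovalent dimer. That explains why neither DTT nor removing the cluster cysteines changes the mass.

I'd cut off the tag and measure again:

1. Bind the fusion to glutathione resin and wash into 50 mM Tris at pH 7.5, 150 mM NaCl and 1 mM DTT.
2. Cleave overnight at 4 °C with the protease that matches your linker, using about 1:50 by mass for 3C or TEV. For thrombin, start with 10 units per mg and omit the DTT.
3. Collect the flow-through and pass it over fresh resin to catch stray GST and uncut fusion, then size it to remove protease and aggregates.
4. Repeat SEC-MALS at two or three concentrations, ideally covering your assay range. Small fragments scatter weakly, so start around 2 to 3 mg/mL.

Recalculate the extinction coefficient after cleavage, because GST probably supplied much of your A280.

If the free fragment still runs heavy, check a gel for leftover fusion. A clean sample whose mass rises with concentration is self-associating, so work below that range or try 300 mM salt.

Should the fragment precipitate without its tag, or your assay need a handle, switch to MBP, which is monomeric. For SPR or BLI, a biotinylated AviTag is a smaller option.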